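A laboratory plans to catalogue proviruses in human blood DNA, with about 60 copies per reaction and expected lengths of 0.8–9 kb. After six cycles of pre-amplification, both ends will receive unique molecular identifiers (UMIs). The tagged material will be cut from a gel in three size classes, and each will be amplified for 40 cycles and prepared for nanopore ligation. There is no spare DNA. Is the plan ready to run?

Chimeras are the customary worry, but with a UMI at each end, they can be recognised as wrong pairings and discarded.

The gel step is harder to justify, because it pays a certain cost to prevent a loss that has only been forecast. Forecasts about repeated processes usually take a guessed advantage per step and raise it to a power. This magnifies any error in the guess, and assumes that nothing can be done along the way to change the advantage.

Here, gains of 1.9 per cycle for short templates and 1.5 for long ones would imply a 10,000-fold excess of short products. Neither gain has been measured, and for a PCR divided into short, purified rounds, the forecast is far too gloomy. The laboratory would lose irreplaceable molecules in gel extraction for no good reason.

Four rounds of ten cycles give enough DNA for ligation while keeping products from 0.7 to 10 kb, probably because fresh reagents and the removal of primer artifacts keep long templates amplifying. The plan should therefore be revised. Put all the tagged product into one LongAmp Taq reaction with universal primers, and run ten cycles with ten-minute extensions at 65°C. Clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix, continuing until four rounds are done. Look for a broad pattern of bands, and fractionate only if long products are actually missing.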